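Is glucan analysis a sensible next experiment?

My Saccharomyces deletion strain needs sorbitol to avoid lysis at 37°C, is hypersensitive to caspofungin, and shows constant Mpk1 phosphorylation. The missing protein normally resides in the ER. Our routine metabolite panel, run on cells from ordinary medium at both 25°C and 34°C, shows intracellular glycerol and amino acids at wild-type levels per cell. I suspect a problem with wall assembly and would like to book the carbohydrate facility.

Yes, book it. The time to doubt that reading is when a mutant may be holding excess glycerol, through overproduction or poor export by Fps1. Elevated turgor can then give the same phenotypes despite a reinforced wall. That explanation requires glycerol to be high inside the cells, and your panel shows that it is normal at both temperatures. You have no need to construct glycerol synthesis knockouts or run efflux assays.

Grow independent cultures of the mutant, its parent and a complemented strain in the same medium at a permissive temperature. Harvest at matching growth stages, isolate the walls, and ask for beta-1,3-glucan, beta-1,6-glucan, mannan and chitin. Express amounts per cell or per unit of cell dry mass, since percentages alone can make one component appear to rise when another falls.

Given the ER location, also check glycosylation and maturation of a GPI-anchored protein such as Gas1. That will help you tell whether the gene affects a particular polymer or the processing of proteins needed to assemble the wall.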